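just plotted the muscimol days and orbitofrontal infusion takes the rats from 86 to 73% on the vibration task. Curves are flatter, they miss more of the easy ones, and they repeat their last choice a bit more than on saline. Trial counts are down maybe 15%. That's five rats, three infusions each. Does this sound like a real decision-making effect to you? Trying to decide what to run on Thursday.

It sounds like a real drug effect, provided most of the five rats show it, but I wouldn't call it decision-specific yet. More errors on easy trials, more repetition and fewer trials are just what you'd get if they spent more time disengaged. Spread into neighbouring motor areas is the next candidate, and a true loss of sensitivity is still possible.

Before Thursday, plot choices and running accuracy for each session. Bouts of one-sided responding with normal stretches between them suggest disengagement, while a steady deficit fits a decision effect better. Such bouts can make rats seem to repeat mistakes even if they otherwise switch, so if you see them, label engagement with a latent-state model (a GLM-HMM) and compare drug and saline within engaged trials before calling it perseveration. Fit each rat's curves with lapse rates free to see whether the slope still changes, and check movement times, since slowing would suggest motor effects or sedation. Treat the sample size as five.

On Thursday I'd run half the dose in the same volume, with a matched saline day and at least 48 hours between infusions. If you already have an easy control task they know, such as following a light to the same ports, interleave it. A vibration deficit with normal trial counts, movement and control performance would be much more convincing.

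If everything shrinks together, try an off-target infusion next, and check spread with fluorescent muscimol at the end.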